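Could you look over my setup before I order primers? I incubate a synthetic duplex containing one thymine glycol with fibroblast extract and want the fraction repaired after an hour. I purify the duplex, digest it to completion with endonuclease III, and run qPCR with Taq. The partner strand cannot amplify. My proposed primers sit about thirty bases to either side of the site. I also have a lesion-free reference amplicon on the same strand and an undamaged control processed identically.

Your flanking primers are fine. Ending a primer one base past thymine glycol matters when the lesion is still in a continuous template, where Taq sometimes reads through it. Your endonuclease III digest cuts unrepaired strands at that site, leaving nothing continuous to read through, while repaired strands stay whole.

Go ahead with ordinary relative quantification. Subtract reference Ct from test Ct, subtract the undamaged control's equivalent value, and calculate 2^(−ΔΔCt), assuming near-perfect doubling. Include digested damaged substrate that never met extract as your usual zero-repair baseline.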